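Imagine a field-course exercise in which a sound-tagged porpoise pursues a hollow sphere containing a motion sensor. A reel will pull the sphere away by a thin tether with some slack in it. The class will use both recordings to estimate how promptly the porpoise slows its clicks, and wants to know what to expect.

**1. Will sensed motion and increasing echo range begin together?**

No, the sphere must first outpace the porpoise. Motion can register around 100 ms earlier, enough to double a latency, though thin evidence makes this worth checking on each rig.

**2. Can the porpoise detect that early motion?**

That remains unsettled. It might miss tether tightening and rotation, or hear the sphere picking up speed.

**3. What should the class do?**

Synchronise the sensor with a click-by-click display of the tag's echoes. Give latencies from motion onset, the earliest echo change and the turn in range.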